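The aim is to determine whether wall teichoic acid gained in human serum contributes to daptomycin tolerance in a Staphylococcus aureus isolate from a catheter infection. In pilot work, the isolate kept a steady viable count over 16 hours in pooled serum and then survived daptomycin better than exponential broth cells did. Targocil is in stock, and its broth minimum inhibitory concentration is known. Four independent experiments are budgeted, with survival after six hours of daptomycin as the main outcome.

Survival will be interpreted only for treatments shown to hold teichoic acid at its broth level. A large multiple of the minimum inhibitory concentration does not ensure this. In nonreplicating cells in serum, blocking export with targocil can leave substantial accumulation, whereas blocking the first enzyme, TarO, can prevent it. Relying on targocil alone could make us dismiss a polymer that we had failed to control.

**Groups.** Each experiment will use one serum batch and include an exponential broth reference, untreated serum, and three separate serum treatments lasting the full 16 hours: tarocin A1 at 64 µg/ml, tunicamycin at 128 µg/ml and targocil at 128 µg/ml. We expect the targocil group to remain elevated. Viable counts must confirm that every dose is sublethal.

**Verification of the block.** Extracts from equal cell numbers will be analysed by native polyacrylamide electrophoresis with alcian blue staining and by enzymatic D-alanine assay. After confirming that serum raises both readouts, we will calculate for each:

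Fraction of rise remaining = (inhibitor − broth)/(serum − broth).

Both fractions must be near zero. A treatment that fails will have its dose revised or be replaced before its survival data are used.

**Outcome.** All groups, including the broth reference, will receive daptomycin in serum to equalise protein binding. Log survival will be compared with untreated serum within each experiment. Peptidoglycan will be measured by fluorescent D-amino acid incorporation.

**Interpretation.** We will attribute tolerance to added teichoic acid only if both TarO inhibitors reduce survival without reducing peptidoglycan accumulation, which tunicamycin can also affect. Unchanged survival after a verified block will indicate that the increase is dispensable. It will not exclude a role for pre-existing polymer.

**Limits.** The starting doses have support from only one strain background and incubation time, and the reason for targocil's shortfall is unknown. Verification will therefore be repeated for any new isolate or medium.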